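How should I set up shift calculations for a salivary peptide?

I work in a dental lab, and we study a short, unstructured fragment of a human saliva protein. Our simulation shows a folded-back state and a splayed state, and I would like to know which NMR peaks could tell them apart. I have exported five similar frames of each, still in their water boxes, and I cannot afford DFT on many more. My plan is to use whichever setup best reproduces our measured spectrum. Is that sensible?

Best answer: That criterion will probably steer you toward keeping nearby waters, because they improve absolute amide proton shifts. Unfortunately, they also sit differently in every frame. Your sample averages over that motion, but your ten structures cannot, and the noise may wipe out most of the contrast you want. Choose a plain continuum, whose error is largely the same in both states.

Relax each frame with PM7 while its first water shell stays fixed, then throw the waters away. Try SPARTA+ or UCBShift-X straight away, as they are cheap and often distinguish states at least as clearly as DFT. Next, run GIAO at ωB97X-D3/cc-pVDZ in COSMO with ε = 78.4.

For each nucleus, average the two states' variances and take the square root. Keep the nucleus if the state means differ by more than 3.29 times that number. Go through all of them, since you can't pick winners by atom type, and expect only a minority to qualify.

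Not everyone finds the same benefit, so try a few residues both ways and compare the frame-to-frame spread yourself.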